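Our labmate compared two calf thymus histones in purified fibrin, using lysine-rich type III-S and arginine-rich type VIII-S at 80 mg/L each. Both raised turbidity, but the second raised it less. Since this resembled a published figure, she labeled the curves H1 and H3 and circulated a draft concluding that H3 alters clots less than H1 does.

These curves come from light scattered by fibrin, and neither turbidity nor fiber thickness responds consistently enough to identify a histone fraction. Tryptic LC-MS/MS supports calling III-S mostly H1, but shows VIII-S to be predominantly H4 and H2 variants, with minor H3. Our review asked her to rename that curve "80 mg/L mixed core histones," cite the lot, and use individually purified H3 for her intended comparison. Because the composition evidence is thin, she should examine each lot by LC-MS/MS and 15% SDS-PAGE beside purified standards.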